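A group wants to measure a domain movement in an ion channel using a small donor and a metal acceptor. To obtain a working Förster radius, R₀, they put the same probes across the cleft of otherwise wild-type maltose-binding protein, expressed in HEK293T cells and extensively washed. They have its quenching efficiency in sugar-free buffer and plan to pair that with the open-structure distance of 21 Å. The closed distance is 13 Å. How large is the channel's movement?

Question 1. What could make the channel result wrong even if every fluorescence reading is accurate?

Answer. The standard may be closed. With a wild-type pocket, it can apparently retain a ligand from these cells through washing and ion exchange, although maltose itself binds with only micromolar affinity. Since R₀ = r[E/(1 − E)]^(1/6), entering 21 Å for a true 13 Å inflates R₀ about 1.6-fold. Every channel distance, and hence the movement, inherits that factor. The evidence for carryover is slim and the ligand unknown, so they should check by adding maltose. A full response would clear the existing preparation.

Question 2. How do they obtain a trustworthy standard if it does not respond?

Answer. They should introduce W340A, which weakens the pocket and restores switching. They then titrate the labeled mutant, expecting a Kd near 280 µM. By occupancy = [L]/(Kd + [L]), 10 mM maltose gives 97% occupancy, whereas 1 mM gives only 78%. They should also make a pair behind the hinge that lengthens on closure. For each pair and state, they measure the ratio Q of donor fluorescence with acceptor to that without, and the corresponding Q₀ for a construct lacking the acceptor site. Then E = 1 − Q/Q₀. Sugar-free protein counts as open only after maltose raises cleft efficiency and lowers hinge efficiency, saturably and by roughly the expected amounts.

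Question 3. How do they get from there to the channel's movement?

Answer. They fit R₀ to the verified states, calculate r = R₀(1/E − 1)^(1/6) for each channel state, and subtract. Direct inversion tends to understate movements because distances are heterogeneous. To allow for this, they average E = 1/[1 + (r/R₀)⁶] over a Gaussian in both calibration and channel analysis, solving for the channel's mean distances. An assumed full width at half maximum of 8 Å is a starting point, and they should check 6–9 Å.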